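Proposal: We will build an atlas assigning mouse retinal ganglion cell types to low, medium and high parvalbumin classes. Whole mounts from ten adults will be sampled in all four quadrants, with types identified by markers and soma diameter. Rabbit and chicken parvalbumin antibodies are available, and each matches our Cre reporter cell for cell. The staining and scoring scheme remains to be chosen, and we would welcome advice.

Review: The atlas will order different cell types by quantity, whereas the validation concerns only presence. A detector can find every positive cell and still respond more weakly in some types than in others. Percentile cutoffs then preserve the distorted order, and extra animals repeat it.

Your two antibodies therefore cannot be assumed interchangeable. With such a pair, large ganglion cells can stain weakly with the rabbit reagent and strongly with the chicken one, for reasons still unknown. Their class in the atlas could depend on which vial you open.

I recommend using both, because labeling the right cells does not establish even their rank in expression. Titrate them, co-stain, check for competition against singly stained tissue, and swap fluorophores. Draw masks from an independent marker and record background-subtracted means, A and B. For cells clearly above background, compute d = log2(A/median A) − log2(B/median B), using each field's medians. Plot d against diameter and type, with confidence intervals based on animals. Types one unit apart have relative levels on which the antibodies disagree twofold. An overall correlation could hide this in a rare type.

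This is a reasoned safeguard rather than a validated protocol. Classify cells with each antibody separately, publish the cross-tabulation, and leave discordant types unassigned until an endogenous tag or mass spectrometry can place them.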